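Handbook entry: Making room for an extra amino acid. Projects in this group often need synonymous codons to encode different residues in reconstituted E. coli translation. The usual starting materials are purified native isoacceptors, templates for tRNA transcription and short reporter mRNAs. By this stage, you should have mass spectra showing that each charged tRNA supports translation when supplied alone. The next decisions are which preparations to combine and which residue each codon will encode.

1. Use transcripts for every competing isoacceptor. Replacing only those with modified wobble uridines leaves strong native tRNAs that can take a weaker transcript's codon despite a mismatch.
2. Use hyperaccurate S12 ribosomes too, since transcripts also misread. These reject third-position G:A pairs (anticodon base first) but admit C:A, so they cannot substitute for step 1.
3. Charge each tRNA separately with a different isotopologue of one amino acid, so that peptide mass identifies the reader.
4. Derivatize a pool sample, digest it with nuclease P1 and confirm equal charged amounts by mass spectrometry. Unequal inputs bias the competition.
5. Translate one reporter per codon with about 5 µM of each tRNA for 30 minutes at 37 °C. Omit that free amino acid and its synthetase to prevent recharging.
6. Subtract natural isotope overlap for peptides within four daltons, then divide each corrected intensity by their sum to obtain shares.
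7. Assign codons to their dominant readers and verify the product mass from a combined template. Evidence covers only leucine and valine in vitro, and some codons may stay shared.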